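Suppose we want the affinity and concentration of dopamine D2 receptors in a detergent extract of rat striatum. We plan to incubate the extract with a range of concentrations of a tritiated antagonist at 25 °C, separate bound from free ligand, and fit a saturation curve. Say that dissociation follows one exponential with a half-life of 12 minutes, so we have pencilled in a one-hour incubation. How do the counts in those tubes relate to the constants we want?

A saturation fit uses B = Bmax × L/(Kd + L), where B is specific binding and L is free ligand. This holds only once binding has settled, so we must work out when that happens.

For one-step binding to a fixed population of sites at constant L,

dB/dt = kon × L × (Bmax − B) − koff × B.

Starting from empty sites gives

B(t) = Beq × [1 − exp(−(kon × L + koff) × t)].

The rate constant is at least koff, so five dissociation half-lives bring binding within about 3% of its final value, Beq. That is where our hour comes from.

However, this solution can only rise. Binding to a solubilized receptor can instead peak within minutes, fall for hours, and then hold at a lower level. The one-step model then fails, along with its timing rule, and an early reading is too high. Such a preparation can still show single-exponential dissociation and a plateau Hill coefficient near 1. Neither observation tells us whether our striatal extract overshoots, so we must measure B(t) itself.

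1. Prepare total and nonspecific tubes with radioligand near its expected Kd, at the assay temperature.
2. Sample both at 20 minutes and at 1, 3, 9, 15, and 21 hours, and subtract to obtain specific binding. The late points matter most, because the top of a peak also looks flat.
3. If binding rises and holds, choose the earliest stable time.
4. If it peaks and settles, choose a time on the later plateau. Continuing inactivation of all the receptor would carry binding toward zero, so it cannot explain a steady, nonzero level.
5. If binding is still rising, extend the series. If it keeps falling, suspect inactivation and repeat at a lower temperature.

Then run every concentration for the time you have chosen, and fit the saturation equation to those readings.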